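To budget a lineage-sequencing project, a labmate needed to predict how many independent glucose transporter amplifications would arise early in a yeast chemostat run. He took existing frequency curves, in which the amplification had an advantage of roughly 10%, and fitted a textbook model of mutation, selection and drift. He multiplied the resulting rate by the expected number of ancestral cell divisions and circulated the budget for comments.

These curves come from cells that grow up from an inoculum, deplete glucose, divide asynchronously and wash out continuously. The textbook Wright–Fisher model skips those processes and compensates through its formation rate. At this selection strength, he is probably predicting three to five times too many origins, however good the fit.

The review recommends these changes:

1. Simulate the vessel from inoculation, tracking glucose and drawing Poisson divisions, washouts and mutations for the ancestor, amplification and other beneficial mutants.
2. Train a neural posterior estimator on 10,000–100,000 runs from broad log-uniform priors, and refit each replicate.
3. Multiply the new rate by the simulated ancestral divisions in the period of interest, remembering that many new lineages wash out before detection.

To keep his existing model, he should fit it to vessel simulations with known rates and divide his prediction by the estimated-to-true ratio. That also checks the expected bias, which has been explored in few settings. Either way, the budget should give a range, since the revised rate still depends on a model.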